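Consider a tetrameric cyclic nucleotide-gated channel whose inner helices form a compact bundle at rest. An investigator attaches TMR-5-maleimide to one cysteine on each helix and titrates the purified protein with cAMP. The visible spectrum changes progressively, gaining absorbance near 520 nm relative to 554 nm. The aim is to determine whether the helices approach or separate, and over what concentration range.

The 520 nm band belongs to H-dimers, which are dark, stacked pairs of dyes. It is an unreliable ruler because dyes on minimal linkers may be held close together yet unable to lie face to face. Opening can relieve that constraint and strengthen the band. Support for this behavior is limited, and flexible sites may behave conventionally, so the band's direction must be established with known states.

Proximity is better judged by homo-FRET, the transfer of energy between identical dyes, which depolarizes emission without requiring contact. Prepare protein with 0.05–0.1 and with 0.4–0.6 dye per subunit. At each cAMP concentration, excite with vertically polarized light and determine the anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH). Horizontal excitation supplies the correction G = IHV/IHH.

A rise in r confined to the heavily labeled preparation indicates separation, provided mean lifetimes are constant across both preparations and all concentrations. Otherwise, quenching could be responsible. Fit each readout separately against log concentration, favor the anisotropy midpoint, and compare it with channel activation. Absolute distances require modeling of dimers and mixed labeling.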